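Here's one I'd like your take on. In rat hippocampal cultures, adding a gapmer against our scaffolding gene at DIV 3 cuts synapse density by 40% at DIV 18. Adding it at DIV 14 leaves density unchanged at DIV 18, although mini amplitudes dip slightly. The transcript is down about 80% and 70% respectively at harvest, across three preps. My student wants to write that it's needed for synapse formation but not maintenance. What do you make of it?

The data don't yet support "not maintenance". The early cultures had 15 days of knockdown and the late ones only four, and you've measured RNA. Many synaptic scaffolds have half-lives of several days or more, so most likely the late cultures still had plenty of protein. The dip in mini amplitude, if real, could be the first sign of depletion. Alternatively, the protein may be gone but synapses take longer to disappear.

Blot both conditions at DIV 18, using leftover material if you have it, and ideally stain too, since the synaptic pool can outlast the rest. Then treat at DIV 14 and harvest at DIV 18, 24 and 29 alongside a control gapmer. If synaptic protein falls as far as with early treatment, stays low for a week and density holds, your student has a case. If it persists, you'll need a degron.

"Formation" also needs a count around DIV 10 to 12, because synapses could have formed and then been lost. A second gapmer would help exclude toxicity from the longer exposure.

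For now, I'd write: "Knockdown from DIV 3 reduced synapse density at DIV 18, whereas four days of treatment from DIV 14 did not."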